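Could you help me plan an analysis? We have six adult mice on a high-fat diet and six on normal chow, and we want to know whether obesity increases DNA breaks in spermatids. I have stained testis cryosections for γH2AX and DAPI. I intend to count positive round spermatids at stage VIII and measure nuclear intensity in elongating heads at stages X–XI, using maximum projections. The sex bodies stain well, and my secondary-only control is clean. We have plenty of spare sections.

First find out whether your antibody stains the acrosome, which sits so close to the nucleus that its signal could pass for damage. Differences in staging or acrosome shape could then create or hide a diet effect. This cross-reaction is unconfirmed, and labs differ on whether round spermatids show the signal, so let your own sections decide. Your secondary-only slide lacks the antibody in question, and sex bodies cannot tell you what else it binds.

1. Stain spare sections for γH2AX and DAPI, adding peanut agglutinin at about 5 µg/mL. Choose well-separated fluorophores, acquire them sequentially and include single-stain controls.
2. Take confocal stacks at about 0.3 µm spacing. Read single planes and orthogonal views, since your projections would pile acrosome onto chromatin.
3. Survey every stage in chow-fed mice for γH2AX that follows the acrosomal granule, cap or ridge. Look especially at stage VIII spots and staining along stage X–XI heads.
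4. Only at stages with overlap, score the DAPI mask minus a dilated acrosome mask. Base the dilation on measured blur, which is greater axially. At other stages, score the entire DAPI mask.
5. Call a round spermatid positive only for a focus inside that region. Start at twice nucleoplasmic background across two planes, and calibrate on untreated and irradiated tissue. List cells with inseparable signals as unscorable.
6. For elongating heads, measure mean background-subtracted intensity in the region. Compare matched steps, because normal remodeling produces genuine γH2AX at roughly steps 9–12.
7. If you masked, calculate each mouse's result unmasked, masked and with a wider margin, since these settings need local validation. Report excluded volume and unscorable cells by diet. An effect lost on masking may be acrosomal.
8. Whether or not you masked, confirm any remaining difference with an independent γH2AX antibody and a TUNEL or comet assay.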